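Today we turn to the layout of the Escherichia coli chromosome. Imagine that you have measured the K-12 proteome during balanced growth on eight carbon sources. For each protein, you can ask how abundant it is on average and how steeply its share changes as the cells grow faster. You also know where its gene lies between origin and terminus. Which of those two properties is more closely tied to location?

With only your eight cultures, that contest is unfair. A mean settles down quickly, while a slope needs many conditions. Your slopes also bear the marks of your instrument and your media, so a colleague would get the opposite sign for many genes. Noise shrinks correlations, and the mean could win simply by being better measured. The slope trend could even point backward.

So the decisive move is to widen the evidence. Find every steady-state, wild-type dataset, batch or chemostat, in which the fastest growth is at least double the slowest. You want dozens of conditions.

Put them on one reference genome and into copy fractions, which for mass data means dividing by molecular weight and renormalizing. Within a dataset, retain genes detected at least half the time. Add a pseudocount around the smallest detected fraction, roughly 10⁻⁸, and compare with treating zeros as missing, because one zero can swing a line.

Now regress log fraction on growth rate μ, using natural logs and at least three conditions. Do this inside each dataset, or laboratory offsets will look like biology. In E. coli, take 0.619μ as the predictor, with μ per hour. Gene dosage alone then predicts a slope k = 0.5 − x, with x running from zero at the origin to one at the terminus.

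Next, for genes that most datasets contain, weight each slope by its inverse squared standard error: Σ(k/SE²)/Σ(1/SE²). Watch for small datasets that look precise by chance. Report sign agreement and the separate trends too.

Finally, throw data away on purpose. At several sizes, draw about a hundred random sets of conditions, redo everything, and plot both correlations against size. If the mean's curve is flat while the slope's is still strengthening, you are probably shortchanging the slope. Whichever wins, your conclusion concerns behavior averaged over environments.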